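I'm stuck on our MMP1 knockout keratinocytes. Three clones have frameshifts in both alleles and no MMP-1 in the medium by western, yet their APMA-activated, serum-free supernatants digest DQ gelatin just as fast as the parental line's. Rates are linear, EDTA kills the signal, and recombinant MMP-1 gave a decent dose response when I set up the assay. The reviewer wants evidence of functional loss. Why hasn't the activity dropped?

Your DQ gelatin signal is almost certainly coming from MMP-9 and MMP-2. Keratinocytes secrete both, APMA activates them, EDTA inhibits them, and they digest gelatin far better than MMP-1 does. Recombinant MMP-1 gives a dose response on its own, but contributes little in that mixture, so your knockouts are probably fine.

For the reviewer, show loss of native type I collagen cleavage. Concentrate 48-hour serum-free medium about 10- to 20-fold, normalise to cell number, and activate with 1 mM APMA for two to three hours at 37°C. Incubate with about 5 µg of acid-soluble collagen I in 50 mM Tris pH 7.5, 150 mM NaCl, 10 mM calcium chloride and 0.05% Brij-35 at 25°C, sampling at 6, 24 and 48 hours. The temperature matters, because at 37°C the fragments unfold and gelatinases destroy them. Run a reducing 7.5% gel, stain with Coomassie and quantify the characteristic three-quarter fragments, which should be clear in the parental line and weak or absent in all three clones.

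Include collagen alone, parental medium with EDTA, recombinant MMP-1, and knockout medium with MMP-1 added back at the parental level. A trypsin control should leave the alpha chains essentially intact, confirming that the collagen is native. Alongside this, run a gelatin zymogram of unactivated medium. Similar MMP-2 and MMP-9 bands would account for your original result and show that the clones still secrete normally.

If parental cleavage is weak, induce MMP-1 by growing all lines on collagen I or adding 10 to 20 ng/mL EGF or TNF-alpha. If the knockouts retain some cleavage, check for MMP-13 and repeat with a selective MMP-13 inhibitor.

The best fallback is an antibody-capture MMP-1 activity assay, which isolates the enzyme before substrate is added. I wouldn't simply switch to DQ collagen or an "MMP-1" peptide substrate in whole medium, since other MMPs cleave those too.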